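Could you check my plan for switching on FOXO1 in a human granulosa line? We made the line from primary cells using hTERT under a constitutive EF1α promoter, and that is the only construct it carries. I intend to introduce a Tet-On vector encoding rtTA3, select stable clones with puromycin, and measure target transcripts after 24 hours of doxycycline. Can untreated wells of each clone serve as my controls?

Yes, subject to the routine leak check. Untreated wells need extra suspicion in lines immortalized with a Tet-Off system, where a Tet-On vector can express without doxycycline, probably because the Tet-Off activator tTA is still present. Your cells received only constitutive hTERT, so they carry no Tet regulator and ordinary Tet-On expectations apply.

Select your clones, then measure FOXO1 in each with and without doxycycline, using tetracycline-free serum and parental cells for reference. Keep those with a low baseline and strong induction, and use their untreated wells as controls, as planned.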